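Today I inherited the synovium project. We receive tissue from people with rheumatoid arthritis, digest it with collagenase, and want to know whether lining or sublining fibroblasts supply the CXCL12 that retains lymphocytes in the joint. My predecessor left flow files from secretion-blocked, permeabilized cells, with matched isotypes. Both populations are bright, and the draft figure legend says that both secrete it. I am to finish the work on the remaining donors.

I should add a surface-only CXCL12 stain and a transcript measurement for each population before keeping that legend. CXCL12 clings to receptors and heparan sulfate, and some can remain through collagenase digestion. Our files combine that material with whatever is inside. Blocking secretion does not strip it off, and an isotype says nothing about where real CXCL12 came from. If one population captures more, even their order could be wrong.

For each donor, I will do the following.

1. I will include brefeldin A from digestion onward, for about four hours altogether.
2. I will divide the suspension, staining one aliquot for CXCL12 while cold and intact, then fixing and permeabilizing it. The second gets its CXCL12 antibody after permeabilization. Clone, concentration and cytometer settings stay identical, and each aliquot gets a background control.
3. I will subtract the matching background from each population's median, then calculate internal signal as total minus surface, and surface fraction as surface divided by total.
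4. Because fixation changes staining, I will check these approximations by covering surface epitopes with unlabeled antibody of the same clone before staining internally.
5. I will compare the populations on internal signal and sort both for qPCR, since cells can also swallow chemokine.
6. I will examine endothelium and the other compartments before calling anything the main supplier.

Agreement between internal protein and transcript earns the word "producer." Mostly surface signal with little transcript suggests capture, without excluding some synthesis or revealing the supplier.

Unequal capture has support from only one chemokine in one tumor model, and the subtraction is not a validated correction. If our surface staining proves negligible, I can largely drop the worry. Meanwhile, the legend will say that both populations stained positive in an assay that cannot tell synthesized from surface-bound protein.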